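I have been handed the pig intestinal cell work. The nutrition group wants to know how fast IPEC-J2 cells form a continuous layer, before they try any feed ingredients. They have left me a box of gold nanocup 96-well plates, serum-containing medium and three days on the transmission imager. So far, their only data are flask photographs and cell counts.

What will this instrument actually see? It senses a very thin zone above the gold, so I need plenty of well-spread cells. My instinct to trust serum and seed lightly would cost signal twice over.

I'll borrow the Caco-2 settings. For those cells, polyethyleneimine (PEI) generally beats bare gold, poly-L-lysine and collagen IV, and 20,000 per well reads stably while 10,000 looks patchy.

That means 50 µL of sterile PEI at 100 µg/mL, blanks too, for two hours at 37°C. Free PEI is toxic, so I'll rinse twice with sterile water. Then I'll equilibrate in warm medium, take my baseline, and swap in 100 µL holding 20,000 cells. I'll capture frames every 15 minutes for 72 hours, subtract mean cell-free intensity in the channel most sensitive to sucrose, and follow area and amplitude.

Will it transfer to pig cells? I can't assume so, especially as labs disagree. My first plate will compare coatings with bare gold and vary dose and density. I'll keep the lowest dose that saturates the signal reproducibly with healthy cells.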